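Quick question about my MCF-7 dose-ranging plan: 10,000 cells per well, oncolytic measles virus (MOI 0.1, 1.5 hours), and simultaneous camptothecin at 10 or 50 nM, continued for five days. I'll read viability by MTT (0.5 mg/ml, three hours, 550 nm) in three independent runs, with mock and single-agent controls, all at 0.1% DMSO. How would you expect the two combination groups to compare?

My first thought is that the 50 nM combination should give the lower viability. Both groups get the same virus dose, and five days lets most MCF-7 cells enter S phase, where camptothecin does its damage. I'd expect partial inhibition at 10 nM and considerably more at 50 nM.

Could the higher dose hold back the virus enough to reverse that? At an MOI of 0.1, much of the viral killing depends on spread, so the cells need to keep supporting infection. But measles is an RNA virus that replicates in the cytoplasm, with no DNA step for a topoisomerase I poison to block, and arrested cells can still fuse into syncytia. Any loss of virus yield would mostly come from the drug killing or stalling host cells, which itself lowers the MTT signal. That could narrow the gap, but is unlikely to flip it.

So I expect lower viability with virus plus 50 nM than with virus plus 10 nM, with each combination probably falling below its matching single-agent controls.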